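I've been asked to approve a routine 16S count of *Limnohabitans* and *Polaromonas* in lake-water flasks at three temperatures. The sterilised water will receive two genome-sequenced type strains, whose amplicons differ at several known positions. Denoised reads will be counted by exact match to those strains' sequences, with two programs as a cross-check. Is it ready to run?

Two programs using one reference make me pause, since a faulty reference would fool both. In lake surveys, that reference is a curated alignment with inherited labels. Small errors pass into every tree, and the tribe Lhab-A2 appears to mix *Limnohabitans* with *Polaromonas* relatives, inflating the former.

But that requires identity to be inferred from the alignment or borrowed from its labels. Here we know which strains go in, and each read is compared directly with their own distinguishable sequences. No database tribe or tree enters the count.

There is therefore nothing to realign, and adding neighbouring genera would not change an exact match. I'll approve the plan as written and count reads for each strain at each temperature.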